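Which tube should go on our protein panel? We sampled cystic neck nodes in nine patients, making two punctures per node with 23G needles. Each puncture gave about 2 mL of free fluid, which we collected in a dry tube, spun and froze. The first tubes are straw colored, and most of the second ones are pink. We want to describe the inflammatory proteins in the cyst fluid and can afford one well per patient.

Most people would reach for the clear first tube, and for your samples that is the right choice.

The instinct can mislead when a solid node is sampled without suction. The needle then holds only microliters, and rinsing it with 1 mL of buffer dilutes the contents roughly a hundredfold. Poor recovery can become a bigger problem than blood, and limited evidence favors the first flush of the second pass, even if it looks red.

You, however, collected about 2 mL of free fluid into a dry tube. The first puncture already supplied plenty of the material you want to describe, at its original concentration. A second puncture has no shortfall to make up, and the pink color probably reflects bleeding caused by the procedure.

Run the first tube from all nine patients. Check on a few aliquots that the assay performs well in cyst fluid and that your chosen dilution falls within its range. Then randomize the plate positions, include the normal kit controls, and leave the second tubes frozen as reserves.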